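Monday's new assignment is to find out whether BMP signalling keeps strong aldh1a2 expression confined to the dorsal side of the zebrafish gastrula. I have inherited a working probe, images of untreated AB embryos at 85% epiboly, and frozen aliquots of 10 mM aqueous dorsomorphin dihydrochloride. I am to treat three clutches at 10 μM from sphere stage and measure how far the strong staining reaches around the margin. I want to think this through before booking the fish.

What would I conclude if the domain barely moved? With embryos dosed straight from the collection dish, I could conclude very little. This salt, at this dose and stage, reportedly loses much of its effect when the chorion is present. I might mistake poor exposure for BMP independence, so the chorions have to go before the drug arrives.

That means starting pronase, at 0.5 mg/mL, around 3 hours after fertilization. I will watch for the first collapsing chorions, then rinse three times with E3. My water controls need identical handling. Bare embryos tear on plastic, so I need thin agarose beds, a wide polished pipette and spares. At sphere they go into drug, staying dark at 28°C until fixation.

I expect a moderate shift, with strong aldh1a2 reaching towards the ventral midline. If it is slight, I will verify that dechorionation preceded dosing before risking off-target effects with more drug.

I am relying on one lab's qualitative observation. Keeping some of my first clutch intact, in both drug and water, will let me test it.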